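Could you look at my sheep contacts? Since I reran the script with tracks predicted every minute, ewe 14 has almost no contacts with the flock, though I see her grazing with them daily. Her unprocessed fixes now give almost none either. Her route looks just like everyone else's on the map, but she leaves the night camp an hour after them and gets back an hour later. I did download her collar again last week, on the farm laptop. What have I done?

You've most likely shifted her timestamps by an hour. The farm laptop probably exported local or daylight saving time, so she follows the right route at the wrong time.

1. Compare the same fix in her old and new downloads. Identical coordinates an hour apart confirm it. Without the old file, subtract an hour and see whether her contacts return.
2. Export again in UTC, or convert from the laptop's time zone on import. Correct only the affected records, and remove duplicates where downloads overlap.
3. If the files agree, check whether your script reads her time format differently, and set the zone explicitly.

Then refit her track and rerun the contacts for the whole flock, since their totals include her. Check any other collars downloaded on that laptop too.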